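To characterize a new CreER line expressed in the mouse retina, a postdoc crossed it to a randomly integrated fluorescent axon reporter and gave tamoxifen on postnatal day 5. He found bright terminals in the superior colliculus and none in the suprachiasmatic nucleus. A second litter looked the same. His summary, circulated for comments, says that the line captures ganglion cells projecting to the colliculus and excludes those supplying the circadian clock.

A fluorescent terminal requires two events: the neuron must recombine, and its cell type must express the reporter well enough to light up the axon. An empty nucleus could reflect failure of either. The second litter inherited the same reporter, so it cannot separate these explanations, and the word "excludes" is premature.

He first needs evidence that this reporter can display the missing cells. He should use an induction time or driver known to tag melanopsin ganglion cells abundantly and look at the suprachiasmatic nucleus. If it stays dark, his original negative says nothing about the new line.

He should then repeat the day 5 induction, at the same dose, with an axon reporter at a different locus. A broad, directly Cre-dependent nuclear reporter combined with melanopsin staining would also show whether those cells recombine. Any newly visible fibers count if they trace back to labeled retinal cells and do not come from local hypothalamic neurons.

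For now, the summary should read, "Collicular terminals were detected with this reporter; other ganglion cell types may also have been tagged."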